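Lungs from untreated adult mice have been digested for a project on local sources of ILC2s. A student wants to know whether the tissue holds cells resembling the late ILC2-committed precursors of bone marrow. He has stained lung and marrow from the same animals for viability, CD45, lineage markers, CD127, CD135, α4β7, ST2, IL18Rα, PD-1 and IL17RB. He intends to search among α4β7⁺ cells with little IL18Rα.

**Question 1. Why might his search miss the cells?**

Both criteria conflict with the marrow phenotype he hopes to match. There, α4β7 goes down when IL17RB comes up, whereas IL18Rα stays on until after ST2 is expressed. An empty gate would therefore say little about whether the lung contains a counterpart.

**Question 2. How should he look for them?**

He should begin with the marrow, using fluorescence-minus-one controls. Within live CD45⁺ singlets, he should select Lin⁻ CD127⁺ CD135⁻ cells, then ST2⁻ IL18Rα⁺ cells, and finally PD-1⁻ IL17RB⁺ cells, placing no restriction on α4β7. He can then repeat this sequence in lung with its own controls and inspect α4β7 afterwards.

**Question 3. Would a matching lung population be proven precursors?**

No, its identity is more presumptive in lung, and the gates need revalidation. He should check that digestion spares the markers, confirm that T-bet and RORγt are absent, and test for CD25⁺ ICOS-high progeny after five days on OP9-DL1 with 20 ng/ml IL-7 and 50 ng/ml SCF. Demonstrating commitment in individual cells would take clonal assays.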